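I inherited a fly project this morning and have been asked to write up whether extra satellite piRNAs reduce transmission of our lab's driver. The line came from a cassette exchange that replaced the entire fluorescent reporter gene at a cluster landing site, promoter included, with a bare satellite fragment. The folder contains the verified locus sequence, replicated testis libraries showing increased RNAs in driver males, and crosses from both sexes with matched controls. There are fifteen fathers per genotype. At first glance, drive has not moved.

What could stop me from believing this? I would hesitate if a strongly driven marker were still beside the fragment, since that arrangement may produce RNAs that show up in libraries without doing their job. I would then have to cut it out and repeat the crosses. But the exchange already took away the reporter and its promoter, and the locus sequence confirms the replacement. These are the flies I need, so I can get on with the ordinary analysis.

I'll start with the heterozygous mothers. Their ratio of driver to non-driver offspring gives me w, the viability difference without sperm killing. For every father, I'll convert his D driver and N non-driver offspring into D/(D + wN), then compare genotypes and put an interval on the difference. While I have the libraries open, I'll quantify the RNA increase and see whether the rest of the cluster changed.

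If corrected transmission matches and the interval is tight, I'll write it up as a negative result for our haplotype at the RNA level we reached.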